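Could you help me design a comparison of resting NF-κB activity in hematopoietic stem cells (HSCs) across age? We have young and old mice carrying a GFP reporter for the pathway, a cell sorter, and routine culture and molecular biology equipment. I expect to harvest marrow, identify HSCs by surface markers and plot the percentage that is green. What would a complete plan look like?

A reporter-positive percentage counts only cells that are bright enough to detect and still inside your gate. Old HSCs with weak chronic activity may look negative, while strongly activated ones may differentiate and leave. Your plot could therefore slope downward even as signaling increases.

1. **Establish the direction independently.** This matters most. Using fresh material, measure phospho-p65 (Ser536) in pooled lineage-negative, Sca-1+, c-Kit+ (LSK) cells. Add Il6 mRNA and surface IL-6R and TLR4 in HSCs.

2. **Separate the compartments.** For every mouse, record GFP positivity in HSCs (CD150+ CD34− LSK) and multipotent progenitors (CD34+ LSK). If HSCs fall short of progenitors only in old animals, selective exit is plausible.

3. **Confirm that the reporter responds.** Divide LSK cells of each age into paired aliquots. Give one 200 ng/ml LPS plus 1 µg/ml Pam3CSK4 as starting doses, leave the other untreated, and read GFP after eight hours. Look for broadly similar induction at both ages. A poor response in old cells raises the possibility of silencing or impaired signaling.

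4. **Examine what positive cells become.** Sort GFP+ and GFP− HSCs from each age and seed 500 of each in methylcellulose. Twelve days later, replate 5,000 cells. The replating deficit is 1 − (secondary colonies from GFP+ cells / secondary colonies from GFP− cells). A larger value means that positive cells retain relatively less colony-forming capacity.

5. **Draw your conclusion from step 1.** Say that basal signaling declines only if the endogenous measures decline. If they increase while GFP positivity drops, report increased signaling. Preserved induction and a greater replating deficit with age would then support loss of activated HSCs.

Support for this reversal is limited to one reporter line and few animals, and neither explanation has been shown directly. A more sensitive reporter may behave differently, so run these checks in yours. To establish exit, you would need fate tracing.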